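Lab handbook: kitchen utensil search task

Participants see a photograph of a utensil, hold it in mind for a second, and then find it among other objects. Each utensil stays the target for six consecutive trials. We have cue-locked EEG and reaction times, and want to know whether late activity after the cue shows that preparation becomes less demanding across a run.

Photographic cues can evoke a frontocentral negative slow wave that shrinks with repetition. Voltage therefore rises, which, scored as a late positive component (LPC), wrongly suggests growing effort.

1. Collapse across repetitions, using averaged mastoids. Plot Fz, Cz and Pz and map 475–700 ms, because naming requires polarity and topography.
2. If the wave is negative and frontocentral, take its signed mean at Cz for each repetition. A rise means a smaller component.
3. Score the N2 (200–250 ms) and N400 (350–450 ms) separately, since novelty and familiarity also change.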